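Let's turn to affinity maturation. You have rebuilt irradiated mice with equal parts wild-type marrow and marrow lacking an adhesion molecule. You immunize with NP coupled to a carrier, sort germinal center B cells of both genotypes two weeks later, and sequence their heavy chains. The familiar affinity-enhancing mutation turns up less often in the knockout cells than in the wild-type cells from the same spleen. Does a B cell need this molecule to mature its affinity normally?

The mutation frequency of wild-type cells can depend on whom they compete against. Put them beside a strong rival and they may become more enriched for high-affinity variants. Your knockout then looks defective even if it has hardly changed. Scarcer help might make selection stricter, but that mechanism is unproven, and the evidence concerns a single receptor. You have to check your own system.

So build control chimeras alongside, replacing the knockout marrow with wild-type littermate marrow. Keep the reference marrow, allotypes, proportions, dose and immunization the same, and split your mice evenly. Now plot four mutation frequencies, one per population.

First take knockout minus littermate. That tells you how far the knockout moved. Then take the reference beside knockout minus the reference beside littermate. That tells you how far the neighbors moved. Put confidence intervals on both, counting mice as replicates and blocking by experiment.

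Could you just subtract the control chimeras' gap from your original gap? That equals your first answer minus your second, so you've blended them again. If the neighbors reproducibly rose, that much of your apparent defect is a wild-type gain.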